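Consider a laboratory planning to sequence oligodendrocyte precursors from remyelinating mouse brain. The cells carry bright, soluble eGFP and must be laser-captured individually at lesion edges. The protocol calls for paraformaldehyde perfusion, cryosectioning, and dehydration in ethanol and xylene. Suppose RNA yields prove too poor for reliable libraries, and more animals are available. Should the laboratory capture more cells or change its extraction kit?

The first thing to reconsider is the fixative. Aldehydes generally reduce both the amount and the quality of recoverable RNA, and collecting more cells does not repair it. Omitting fixation and freezing directly, however, commonly leaves fluorescence weak.

An alternative is to perfuse with RNase-free PBS followed by 20% sucrose, immerse the unfixed brain overnight in 30% sucrose, and freeze it in isopentane at −40 °C. Slides pass straight from the freezer into 70% ethanol, onward through 95% and absolute ethanol to xylene, and into a vacuum for an hour or more. Cortical CX3CR1-eGFP microglia prepared this way are individually recognisable, and the sections retain an RNA integrity number (RIN) above 8. Some 400 pooled cells support ultra-low-input sequencing.

Precursors in lesions require a separate check, which is the same whether or not sucrose is what keeps the cells visible. One newly prepared brain is carried through to fully dried sections, cells are counted at 20×, and RIN is measured. Only a failure to see the cells would argue for light fixation. Given distinct precursors and a RIN near 8 or higher, the laboratory should drop paraformaldehyde from its protocol.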